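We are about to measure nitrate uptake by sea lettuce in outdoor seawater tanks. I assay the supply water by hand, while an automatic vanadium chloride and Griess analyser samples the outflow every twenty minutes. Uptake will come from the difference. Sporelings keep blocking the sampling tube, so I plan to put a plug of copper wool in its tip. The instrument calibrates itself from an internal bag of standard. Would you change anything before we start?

Leave out the wool and use a regularly replaced polymer filter in a plastic holder. Vanadium reduces leached copper to Cu(I), which apparently destroys the intermediate that forms the dye. A few micromolar copper is enough to interfere, and losing perhaps a third of the signal would masquerade as seaweed uptake. Your internal standard bypasses the tip and would reveal nothing. Before adopting any biocidal tip, run replicate portions of fresh tank water through it and through plastic, with twenty-minute holds. Compare the percentage bias, 100 × (candidate/plastic − 1), with replicate scatter.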